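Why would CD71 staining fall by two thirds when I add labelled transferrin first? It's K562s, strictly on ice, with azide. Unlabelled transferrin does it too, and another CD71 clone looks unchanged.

Most likely, bound transferrin is blocking your first antibody. CD71 is the transferrin receptor, and transferrin is an 80 kDa protein that can cover a nearby epitope or alter its conformation. Your controls fit this well. Unlabelled transferrin doing the same rules out dye quenching or a compensation artefact, ice prevents appreciable endocytosis, and the unchanged second clone shows that the receptor is still on the surface. The remaining third could reflect unoccupied receptors or weaker antibody binding to occupied ones.

The simplest fix is to use the second clone whenever transferrin is present. Titrate it on your K562s, which carry a lot of CD71, and check the reverse interference by comparing the labelled transferrin signal with and without antibody. If neither reagent changes the other's signal, you can stain with both together for about 30 minutes on ice.

If you want confirmation, titrate unlabelled holotransferrin from about 0.1 to 100 µg/mL, including a zero, and then stain with each clone at a fixed concentration. The first should fall with dose and level off as the receptors fill, while the second stays flat. Reversing the order of addition is also informative, since recovered antibody staining with reduced transferrin binding points to competition for overlapping space. That is also why adding antibody first isn't a reliable fix, as it may just move the error into the transferrin channel.

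Should you need to keep the original clone, stain parallel aliquots, one for CD71 and one for transferrin binding. You lose the per-cell correlation, but the population comparison remains valid.

It also helps to give the cells about 30 minutes in serum-free medium at 37°C, without azide, before chilling them, and to stain in BSA buffer. This clears transferrin carried over from culture. Avoid human serum as your Fc block, because it contains roughly 2 to 3 mg/mL transferrin and would reproduce the effect in your untreated control.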